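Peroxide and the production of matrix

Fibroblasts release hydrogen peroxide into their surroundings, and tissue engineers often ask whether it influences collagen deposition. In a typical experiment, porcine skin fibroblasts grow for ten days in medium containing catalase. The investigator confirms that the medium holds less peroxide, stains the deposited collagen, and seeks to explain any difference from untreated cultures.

Less peroxide outside need not mean less oxidant inside, because cells can alter production over days. Limited evidence from dendritic cells shows that the internal signal can even rise, so its direction in fibroblasts must be measured. Assay medium peroxide and background-corrected CellROX fluorescence in the same cultures. Then grow treated and untreated cells with vehicle or an intracellular antioxidant such as MitoQ, dosed to reduce fluorescence while preserving viability. An antioxidant that undoes catalase's effect on collagen implicates raised intracellular oxidants. One that imitates or amplifies it suggests depletion.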